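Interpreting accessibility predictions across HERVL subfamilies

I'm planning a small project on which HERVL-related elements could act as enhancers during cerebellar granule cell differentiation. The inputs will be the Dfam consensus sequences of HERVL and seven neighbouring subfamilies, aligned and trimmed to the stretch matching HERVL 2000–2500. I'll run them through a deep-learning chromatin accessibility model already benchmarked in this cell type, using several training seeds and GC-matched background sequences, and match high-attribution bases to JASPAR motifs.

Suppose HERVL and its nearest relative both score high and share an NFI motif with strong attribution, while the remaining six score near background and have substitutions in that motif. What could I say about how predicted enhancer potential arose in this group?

The model responds to sequence features that it has learned to associate with open chromatin in granule cells. NFI factors are established regulators of granule cell differentiation, so a strongly attributed NFI site is a credible source of signal. If the motif were irrelevant, high scores would not be expected to track its integrity, and attribution should fall elsewhere. Composition and training noise are already addressed by the matched backgrounds and multiple seeds.

One concern is that a consensus is a reconstruction, so the motif differences might never have existed in real elements. Yet a consensus averages away mutations acquired independently after insertion and usually approximates the sequence that was spreading. Errors concentrate at CpG sites and in poorly sampled regions, and the NFI core, TTGGC and its reverse complement, contains no CpG. An artefact would require the same functional site to be created in two consensuses or destroyed in six, in a pattern that follows relatedness. That is unlikely, and inspecting the relevant columns of the Dfam seed alignments would readily expose it.

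The other question is direction, since an ancestral motif could have been lost. If the six low scorers branch successively outside the high-scoring pair, one gain is much more economical than several losses. If they form a single sister clade, one loss would serve equally well, and an outgroup is needed to decide.

The likeliest reading is that predicted enhancer potential in this segment arose once, through substitutions creating an NFI site in the common ancestor of HERVL and its nearest relative, and was inherited by both, provided the rooted tree places that pair within the others. Disrupting the motif in the two high scorers and restoring it in the six would test whether it is necessary and sufficient for the prediction. The claim concerns the predicted potential of this ancestral stretch, while activity of individual present-day copies requires chromatin or reporter evidence.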